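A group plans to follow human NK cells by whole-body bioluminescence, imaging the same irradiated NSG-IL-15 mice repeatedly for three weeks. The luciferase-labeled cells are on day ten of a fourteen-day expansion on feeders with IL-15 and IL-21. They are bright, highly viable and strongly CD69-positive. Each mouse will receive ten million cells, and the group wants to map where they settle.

**1. Which preparation step matters most?**

Wash the cells two to four days before injection and reseed them in RPMI with 10% serum, adding no cytokines from then on. Start with 48 hours at one million cells per mL, and grow extra to cover losses. The host's IL-15 will support them after transfer.

**2. Why is a wash at harvest insufficient?**

It removes cytokines from the liquid, but the cells stay activated. Depending on the donor, they can release IFN-γ and cause severe weight loss within two days, especially in irradiated hosts. An imaging readout leaves that risk unchanged, and every mouse removed early takes its whole time course with it.

**3. How can the group tell that the rest worked?**

CD69 should drop while viability, CD16, NKp46 and NKG2D are maintained. Because the supporting evidence is limited, they should pilot each donor in irradiated mice, with daily weighing and approved humane endpoints. Success means steady weight, little or no plasma human IFN-γ, and human CD45⁺CD56⁺ cells still present around week three.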